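Platelet aggregometry is meant to tell us how readily platelets clump. Dilute rested, citrated blood with calcium-containing saline, and it responds more strongly to the activating peptide TRAP than it does with plain saline. Test minutes after collection, though, and the order appears to reverse. Nobody knows why.

Now take an antibody against the cell-death protein BAK. After incubation on ice it blocks the human version, yet seems useless against the mouse version. It binds that one more slowly, possibly because a loop must move aside, and works if incubated warm. In both cases, we treat the contenders identically, and our choice of treatment picks the winner.

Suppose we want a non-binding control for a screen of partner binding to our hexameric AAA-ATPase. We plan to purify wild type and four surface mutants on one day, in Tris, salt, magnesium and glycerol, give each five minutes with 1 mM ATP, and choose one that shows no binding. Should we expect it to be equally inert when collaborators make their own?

Notice that five different proteins get one preparation. Whichever is least suited to it may look worst, whatever it could do otherwise. The hours without nucleotide are our ice bucket, or our delay after the blood draw. So we can't count on that control. We may be selecting a mutant that binds perfectly well when made another way.

Here is something the analogies couldn't tell you. In at least one such enzyme, ADP during purification can restore a mutant's binding, or uncover high basal activity in one that looked normal. It may stabilise the protein or stay bound. And whereas warming before the assay helps the antibody, we can't rely on our five minutes with ATP to undo the difference.

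So divide the cells for all five proteins before lysis. Purify one half without nucleotide and the other with 1 mM ADP throughout, size exclusion included. Match final ADP and ATP in the assays, and choose a mutant that fails to bind both ways while the corresponding wild type binds.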